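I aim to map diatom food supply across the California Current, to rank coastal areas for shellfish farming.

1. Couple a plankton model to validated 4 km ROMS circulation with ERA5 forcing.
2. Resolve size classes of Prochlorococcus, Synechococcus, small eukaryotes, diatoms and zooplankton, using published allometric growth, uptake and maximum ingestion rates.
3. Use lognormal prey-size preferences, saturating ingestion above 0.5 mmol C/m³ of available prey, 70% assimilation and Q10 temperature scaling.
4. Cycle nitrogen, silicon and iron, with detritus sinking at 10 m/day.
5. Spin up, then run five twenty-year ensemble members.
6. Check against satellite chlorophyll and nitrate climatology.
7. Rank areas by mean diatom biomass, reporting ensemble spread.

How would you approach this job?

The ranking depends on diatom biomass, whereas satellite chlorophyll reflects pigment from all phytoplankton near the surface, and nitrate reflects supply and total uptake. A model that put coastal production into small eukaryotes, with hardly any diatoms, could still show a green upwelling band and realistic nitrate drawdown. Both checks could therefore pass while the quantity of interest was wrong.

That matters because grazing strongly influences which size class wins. Which grazing assumption remains untested across sizes? Maximum ingestion scales with size, yet every grazer starts feeding at the same 0.5 mmol C/m³. Picophytoplankton, already the best nutrient competitors, thus get as much refuge as diatoms, in all five ensemble members.

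Whether that outweighs upwelling cannot be worked out from the setup. Numerical experiments indicate, on a narrow base so far, that a shared refuge can make tiny cells dominant and diatoms scarcest even inshore, with believable chlorophyll. Changing the common value does not cure this. Thresholds that increase with grazer size can, probably because small cells get cropped while large ones accumulate.

The model should therefore use a threshold of about 0.012 V^0.27 mmol C/m³, where V is grazer volume in µm³. Before ranking anything, compare short runs of this and the shared version against observed group biomass along cross-shelf transects.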